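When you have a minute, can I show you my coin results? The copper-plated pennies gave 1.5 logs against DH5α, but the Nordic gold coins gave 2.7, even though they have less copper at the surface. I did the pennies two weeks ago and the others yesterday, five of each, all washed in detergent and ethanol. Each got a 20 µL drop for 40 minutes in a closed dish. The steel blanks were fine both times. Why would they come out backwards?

My best bet is variation between days, since steel blanks won't reveal a change in the culture's copper sensitivity. Were both cultures grown the same way? Broth-grown E. coli can survive copper better than agar-grown, though not in every lab, so compare them if you switched.

Tarnish or residue on the pennies comes next, as detergent and ethanol leave oxide behind. The difference could also be real, because killing depends on copper release, and Nordic gold is still 89% copper.

1. Test both types together from one culture, with steel blanks, on three days.
2. Include some of each cleaned for a minute in 5% citric acid, then rinsed well and dried.
3. Spread each drop over the same area and keep the dishes humid, since coin relief affects spreading and drying.

If the gap vanishes side by side, it was the day. If only acid cleaning closes it, blame tarnish. If it survives both, believe it.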